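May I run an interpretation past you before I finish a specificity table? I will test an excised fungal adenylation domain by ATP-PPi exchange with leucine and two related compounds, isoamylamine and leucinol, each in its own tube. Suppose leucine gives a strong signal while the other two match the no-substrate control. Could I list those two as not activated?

Yes. A blank is misleading when a domain makes an adenylate but gives no detectable exchange, and that possibility is why silent domains get rescreened by hydroxylamine trapping. Isoamylamine and leucinol, however, have no carboxyl group, so neither can form an acyl adenylate at all. It makes no difference whether the reverse reaction is absent or merely slow, since there is nothing to reverse or trap. Run the exchange assay as planned and subtract the no-substrate background. With those readings, enter leucine as the substrate and the other two as not activated.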